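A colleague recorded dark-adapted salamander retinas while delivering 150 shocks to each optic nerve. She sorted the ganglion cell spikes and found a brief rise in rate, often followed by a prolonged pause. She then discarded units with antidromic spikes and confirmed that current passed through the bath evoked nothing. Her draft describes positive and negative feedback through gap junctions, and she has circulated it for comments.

Most people would start with those same two controls, but they cannot show that the rise comes from a network. Exciting the whole nerve could briefly alter a cell's own excitability without evoking an antidromic spike in it. For now, the draft can say only that the rise depends on nerve stimulation.

The essential addition is a paired recording in 100 µM meclofenamic acid, with the rise and pause each tested against baseline. She should use units firing above 1 Hz so that pauses are measurable. Blocking gap junctions usually removes the pause and leaves the rise. The lost pause would show that the drug was active, making coupling alone a poor account of the remaining excitation.

She should also apply 100 µM picrotoxin and 1 µM strychnine in a separate run. If this too removes the pause, negative feedback through coupled amacrine cells is supported.

Intrinsic excitability should be offered only as a candidate, since partial blockade, excitatory transmission and efferents are not excluded. Evidence specific to cells lacking antidromic spikes is missing, so she should report those units separately.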